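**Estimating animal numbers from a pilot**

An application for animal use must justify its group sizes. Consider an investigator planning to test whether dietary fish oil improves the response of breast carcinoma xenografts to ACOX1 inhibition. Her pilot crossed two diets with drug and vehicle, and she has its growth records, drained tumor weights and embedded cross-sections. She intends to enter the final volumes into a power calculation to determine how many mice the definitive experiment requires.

A power calculation needs an endpoint that registers the response. Volume may miss it here, because fluid, necrosis and perhaps stroma appear to replace cancer cells in treated, fish-oil-fed animals. Adding mice does not correct that bias.

The pilot should first be rescored.

1. Stain at least three evenly spaced levels for pan-keratin, vimentin and nuclei, identifying necrosis by adjacent H&E.
2. Evaluate whole sections, including damaged ones, under blinding and constant thresholds. Confirm accuracy by hand in each arm.
3. Find the fraction of tissue occupied by non-necrotic, keratin-positive cells with intact nuclei. Keep necrosis and stroma in the total, and omit skin, tears and cavities.
4. Multiply by drained weight and take the logarithm.

For 80% power at two-sided 5% significance, each of the four groups needs roughly 32s²/d² mice. Here s is the within-group standard deviation of log burden, and d is the smallest worthwhile interaction on that scale.

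Prespecify this endpoint, with size secondary. Because the supporting evidence is preliminary, try several plausible values of s and d.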